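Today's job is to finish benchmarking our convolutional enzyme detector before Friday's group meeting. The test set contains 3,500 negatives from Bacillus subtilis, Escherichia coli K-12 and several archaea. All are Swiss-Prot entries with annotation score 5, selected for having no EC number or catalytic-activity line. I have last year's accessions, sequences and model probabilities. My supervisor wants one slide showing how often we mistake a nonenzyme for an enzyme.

Sort the negatives by evidence of catalysis first, then build the slide around that breakdown. Score 5 only tells me an entry is richly annotated. Something like a tenth could show signs of catalysis, though the evidence for that figure is limited and I need my own count.

I'll refresh all 3,500 records, recovering obsolete ones through exact sequence matches to archives. Keeping probabilities hidden, I'll check qualifiers and cautions and identify pseudoenzymes, inhibitors and noncatalytic subunits before believing names.

An explicit EC, reaction or catalytic Gene Ontology annotation earns "enzyme". Name, family or tentative evidence earns "likely enzyme". A recognized noncatalytic role without catalytic evidence earns "nonenzyme". Thin or contradictory records stay "uncertain". I'll spot-check each grade.

The slide will show each grade's count, average probability and share flagged. My supervisor's answer is the rate among supported nonenzymes, shown with and without uncertain entries, beside the rate for everything lacking enzyme annotation. If calls cluster in the enzyme grades, mislabeling probably contributes, but homology could mislead both the annotations and our detector.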